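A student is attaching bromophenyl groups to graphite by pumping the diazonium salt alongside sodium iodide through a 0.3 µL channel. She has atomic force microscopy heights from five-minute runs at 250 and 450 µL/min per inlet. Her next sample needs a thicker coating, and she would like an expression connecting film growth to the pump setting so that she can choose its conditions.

Growth follows the surface radical concentration, [R]. Radicals appear at rate P and are trapped by coproduced iodine at rate k[I₂][R]. When trapping dominates, balancing these gives [R] ≈ P/(k[I₂]). Fast flow limits mixing and hence P. Slow flow accumulates iodine, which can outgrow P. Thus either extreme can leave a monolayer, and extrapolating her heights is unsafe.

This probable mechanism does not locate the peak. She should start near volume/total flow = 0.2 seconds, or 45 µL/min per inlet, test either side at equal duration, then run longer at whichever flow grows most.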